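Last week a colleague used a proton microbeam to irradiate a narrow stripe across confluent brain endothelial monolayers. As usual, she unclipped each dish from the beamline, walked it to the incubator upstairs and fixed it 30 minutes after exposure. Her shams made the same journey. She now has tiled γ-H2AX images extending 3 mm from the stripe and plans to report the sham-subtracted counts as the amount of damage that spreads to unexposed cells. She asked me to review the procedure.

Her counts probably underestimate the undisturbed response, because of the walk upstairs. One might expect sloshing to deliver more signal to distant cells. However, the cells appear to regenerate the signal through ATP release, IP3 and calcium, and mixing likely dilutes the local messengers sustaining that relay. Her shams cannot correct this, since they had no radiation-induced signal to lose.

I recommended the following repeat.

1. Keep one set of dishes warm and motionless on the beamline until fixation, with no medium change. Carry a second set upstairs. Give each set its own shams, and fix everything at 30 minutes.
2. Locate the stripe with radiosensitive film beneath the dish, confirming that the protons register on it. Put the border at two thirds of maximum intensity, and check that a dose at the film's detection limit causes no response.
3. In each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage. Verify the scoring against foci at high magnification.
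4. Over a band chosen beforehand, such as 1.5–3 mm, subtract the carried excess from the stationary excess. This estimates the handling bias. Normalise to the border to compare shapes, but keep the absolute values.
5. Extend the stationary series to other doses and times, since damage may peak hours later.
6. To test the relay, add hemichannel or purinergic blockers before exposure. These also reach the stripe, so isolate bystander signalling by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside it beforehand, with vehicle controls.

Evidence for the movement effect is thin, and dilution is an inference, so she has no correction factor to borrow. Until she measures the bias, she should describe the transport and label her present values as probable underestimates.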